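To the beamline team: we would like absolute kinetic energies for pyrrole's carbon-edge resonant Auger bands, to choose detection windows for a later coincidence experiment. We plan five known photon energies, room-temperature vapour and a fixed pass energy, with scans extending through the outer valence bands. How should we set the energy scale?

Your valence bands can supply it, but you would be borrowing a landmark established under one kind of excitation for use under another. A landmark can keep its position and still become unrecognisable among stronger neighbours.

On resonance, nuclear motion redistributes vibrational intensity, and the first band's sharp origin may be lost. Picking an excited level instead would put your windows too high, perhaps by a few tenths of an eV.

We therefore recommend whichever band best keeps its envelope, however well known the first origin is. Record a calibrated direct spectrum, and overlay each isolated one-hole band on it at matched resolution for all five energies. The second band is a candidate, though the evidence is thin. Take the stable peak's binding energy from the same feature in the direct spectrum, then shift each axis until that peak lies at the photon energy minus this value.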